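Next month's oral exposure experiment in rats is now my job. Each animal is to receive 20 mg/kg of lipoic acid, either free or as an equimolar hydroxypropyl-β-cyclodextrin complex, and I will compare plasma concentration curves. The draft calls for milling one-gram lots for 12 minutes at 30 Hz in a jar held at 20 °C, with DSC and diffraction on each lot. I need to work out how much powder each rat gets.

A lost melting peak and faint diffraction do not tell me how much drug a powder holds. This mixture can show both after milling and still lack around a third of its lipoic acid, even with temperature control. My rats could get nearer 13 or 14 mg/kg, and I would blame absorption. The cause is unsettled, and the size too uncertain to correct by arithmetic. Spray-drying keeps essentially the whole amount, so I will make the complex that way, store it dark, and assay several portions by HPLC before calculating doses.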